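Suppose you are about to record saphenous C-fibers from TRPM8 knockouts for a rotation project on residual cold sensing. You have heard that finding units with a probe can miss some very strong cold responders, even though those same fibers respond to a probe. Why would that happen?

You can indeed miss them, and they fire about three times as many spikes as ordinary responders. They activate near 32°C and adapt fast, so it is conceivable that a 30–32°C bath quiets them before you start, or the answer could be that they are sparse and your sample is unlucky.

Search the same filaments at 33–35°C with a probe and with ice that never touches the skin, then retest strong responders from 30°C. If ice finds more, begin by trying both searches in all your genotypes, and take prevalence from the probed sample.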